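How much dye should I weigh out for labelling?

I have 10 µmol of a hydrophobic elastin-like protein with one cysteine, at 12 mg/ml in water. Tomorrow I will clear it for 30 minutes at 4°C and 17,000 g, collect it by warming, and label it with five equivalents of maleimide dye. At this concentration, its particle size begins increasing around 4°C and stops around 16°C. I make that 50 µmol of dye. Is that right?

That assumes full recovery, but your protein starts aggregating at the spin temperature. Most should survive, with losses growing from roughly a fifth in brief spins to a third at 30 minutes. Use 2 minutes if that clears contaminants, before trying urea, since 4 M can prevent warm collection. Dye needed is 5 × 10 µmol × (1 − loss), or about 40 µmol after a brief spin. That allowance is poorly established across proteins, so measure the pellet's share of total product by volume-corrected densitometry, and confirm the final protein amount before labelling.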